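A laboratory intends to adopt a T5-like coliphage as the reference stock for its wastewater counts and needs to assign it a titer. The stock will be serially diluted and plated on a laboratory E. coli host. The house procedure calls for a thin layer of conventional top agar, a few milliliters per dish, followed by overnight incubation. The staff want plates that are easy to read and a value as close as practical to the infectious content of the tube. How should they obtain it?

Each counted plaque begins with one infectious particle whose offspring clear a patch large enough to see. If the stock contains C such particles per mL, and volume V is plated after a D-fold dilution, the expected count is N = f × C × V / D. Here f is the fraction that produce visible plaques.

The usual calculation, N × D / V, thus estimates f × C. Extra replicates improve its precision but cannot reveal a low f, which depends partly on the overlay.

For T5-like phages in thick layers, 0.5-0.75% agar yields only a quarter to a half as many plaques as 0.3% agar. The denser gel also slows diffusion, making them far smaller. Dilute agarose gives about two-thirds of the count in dilute agar, with plaques half the width or less. In this laboratory's thin layers, similar losses are worth expecting and checking.

When one dilution is plated in two overlays, C, V and D cancel, so the ratio of counts estimates the ratio of their f values. That gives the procedure.

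1. Prepare the house overlay, 0.3% agar (3 g per liter of LB), 0.2% agar and 0.3% agarose.
2. Plate a single dilution series in triplicate in all four over 1.5% agar bases, with identical host, volumes and incubation. Give the 0.2% agar longer to set.
3. Compare mean counts and plaque readability. Find the highest count and the point at which further softening adds nothing. Even at that plateau, f may be below one.

If the house overlay equals the softer ones and reads easily, keep it. If another recipe clearly leads, choose that one. If the house overlay trails and nothing beats 0.3% agar, assign the titer in 0.3% agar and use it for every later check of the stock.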